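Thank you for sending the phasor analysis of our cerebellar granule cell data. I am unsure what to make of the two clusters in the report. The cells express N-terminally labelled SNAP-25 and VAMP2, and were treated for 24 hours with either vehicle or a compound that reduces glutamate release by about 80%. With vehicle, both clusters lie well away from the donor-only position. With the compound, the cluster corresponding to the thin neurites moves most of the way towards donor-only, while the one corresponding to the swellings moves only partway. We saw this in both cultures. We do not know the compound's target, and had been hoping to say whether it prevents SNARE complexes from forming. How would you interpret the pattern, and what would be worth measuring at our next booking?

The pattern cannot tell you whether full SNARE complexes still form. N-terminal labels report proximity, both before and after fusion. Reduced release probably depletes spent complexes in the neurites, while the swellings, probably boutons, retain prefusion ones. But SNAP-25 and VAMP2 can stay associated in boutons even without intact syntaxin, probably as binary complexes, so blocked ternary assembly could look the same.

At your next booking, compare vehicle, compound, syntaxin cleavage with a syntaxin-selective BoNT/C variant, and release blockade with TTX in low calcium, matching treatment times and including donor-only cells as zero. Tetanus toxin would cut your labelled VAMP2. If cleavage and blockade both reproduce the pattern in granule cells, this readout cannot separate the mechanisms. Boutons falling below both would suggest impaired pairing. Also blot unboiled SDS lysates for ternary complexes, comparing compound with blockade.

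Confirm the swellings with a synaptic marker and cleavage by immunostaining, check acceptor brightness, since VAMP2 loss also lowers FRET, and image compound-treated unlabelled cells to exclude added fluorescence.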